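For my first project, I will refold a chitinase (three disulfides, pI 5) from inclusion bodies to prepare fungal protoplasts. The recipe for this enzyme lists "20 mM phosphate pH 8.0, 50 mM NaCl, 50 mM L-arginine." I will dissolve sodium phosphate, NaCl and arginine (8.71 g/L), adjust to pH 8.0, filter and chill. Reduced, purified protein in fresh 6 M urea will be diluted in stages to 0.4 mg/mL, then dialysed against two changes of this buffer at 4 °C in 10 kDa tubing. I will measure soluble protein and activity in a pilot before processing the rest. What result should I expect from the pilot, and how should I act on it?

I'll check the mass first: 8.71 g/L divided by 174.2 g/mol is 50 mM, so this is arginine free base. Fresh urea limits carbamylation, 10 kDa tubing should retain a typical chitinase, and pH 8 is well clear of the pI. None of those worries me.

What puzzles me is why this recipe would work. Arginine is usually used at around 0.4 to 1 M to suppress aggregation, so 50 mM offers little protection at a fairly high 0.4 mg/mL protein. There is also no redox pair, although three disulfides must form. Air oxidation can do that, but it is slow in the cold at pH 8, where most cysteines are protonated.

The wording attaches pH 8.0 to the phosphate. If the originators added arginine base to that buffer without readjusting, what would they have had? The phosphate has only about 2 mM of its acidic form left, against 50 mM arginine with an amino pKa near 9, so the mixture would land a little above pH 10. That would increase charge repulsion between protein molecules and favor the thiolates needed for disulfide formation and reshuffling. Titrating everything to 8.0 could therefore remove what makes the recipe work. I am guessing at how they prepared it, and pH 10 can also damage proteins, so I wouldn't simply switch.

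A single pilot would reveal a failure without pointing to this cause. I think there is a substantial risk that the pH 8 version gives precipitate or soluble but poorly active enzyme. I would split the pilot between the buffer as planned and pH 8.0 phosphate with arginine added afterward, recording its pH without adjusting it. Then I would exchange both into the protoplasting buffer, spin, and compare soluble protein and activity at the same pH, scaling up whichever gives more usable activity per milligram of starting protein.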